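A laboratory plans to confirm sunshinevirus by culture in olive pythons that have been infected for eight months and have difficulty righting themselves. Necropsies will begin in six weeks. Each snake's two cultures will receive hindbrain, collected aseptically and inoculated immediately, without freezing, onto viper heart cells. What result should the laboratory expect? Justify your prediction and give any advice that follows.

Loss of infectivity in storage is the familiar concern, but these samples will never be stored. More important is the inference from where an animal is harmed to where its pathogen can be recovered. Structural damage can endure long after local replication subsides, and host responses may contribute to it, so the inference weakens as an infection ages.

Here the righting defect has directed both cultures to the brain. In carpet pythons infected for months, that organ is the most consistently damaged, yet virus is recovered from oral-cloacal swabs, liver and kidney instead. The evidence is limited and the mechanism unproven, so negative cultures in olive pythons are a reasonable suspicion only. Such negatives would not exclude infection. Growth from another specimen of the same snake would show that the brain had missed it.

The laboratory should therefore collect weekly oral-cloacal swabs in buffered saline, retaining frozen portions, and rank them by qPCR. The best should be vortexed, clarified, filtered at 0.45 µm and cultured with antibacterial and antifungal agents. Brain can be fixed for histology, with a piece frozen for later comparison. The second culture should receive pooled, homogenised and clarified liver and kidney, with growth in either confirmed by supernatant qPCR.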